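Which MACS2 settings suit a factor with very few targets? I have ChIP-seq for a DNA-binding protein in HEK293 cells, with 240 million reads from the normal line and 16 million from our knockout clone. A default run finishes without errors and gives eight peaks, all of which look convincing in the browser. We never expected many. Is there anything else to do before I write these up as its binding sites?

Yes, subsample your ChIP. At fifteen times the control's depth, MACS2's built-in scaling can leave you with about half the peaks that smaller random samples give.

Make five subsets of around 20 million reads before deduplicating, and call each against the knockout with defaults. The effect is not widely tested, so see whether they beat your eight. If so, use them.

Then rerun each with `-p 0.001 --scale-to large --nomodel --extsize L`, setting L to your fragment length. Keep peaks consistently passing irreproducible discovery rate analysis at 0.01 across all pairs. Matching lists suggest that the threshold is hiding little.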